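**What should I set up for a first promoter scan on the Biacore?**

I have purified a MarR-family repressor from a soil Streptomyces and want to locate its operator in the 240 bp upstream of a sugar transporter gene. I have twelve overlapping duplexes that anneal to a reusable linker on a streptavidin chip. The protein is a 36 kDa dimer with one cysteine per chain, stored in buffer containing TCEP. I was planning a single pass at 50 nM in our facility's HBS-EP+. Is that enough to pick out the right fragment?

**Best answer**

Add fresh 1 mM DTT from the very first run. HBS-EP+ has no reductant, and one cysteine per chain can be enough to join neighboring dimers through disulfides. SPR reads mass, so the resulting multimers may give large signals on all twelve duplexes and bury the operator. Cysteines too far apart to pair within a dimer can still bridge two dimers.

1. Keep 1 mM TCEP during purification, but do not count on what remains after dilution.
2. Prepare 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA, 0.05% Tween 20 and fresh 1 mM DTT. Use this both to run the instrument and to dilute the protein.
3. Inject 10, 100 and 1,000 nM, and include an unrelated duplex. Occupancy at concentration C is C/(C + KD), so 50 nM would leave most sites empty if KD were a few hundred nanomolar.
4. Take reference-subtracted responses late in each injection. For one dimer per probe, Rmax = captured DNA response × (dimer mass/probe mass) × 0.78, and %Rmax = 100 × response/Rmax. Values far above 100% suggest multimers or several sites.
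5. Truncate the positive duplexes and align them to define the operator.

If everything binds, pre-reduce the protein and repeat in DTT with nothing else changed, before trying dilution, salt or competitor. A collapse to a few positives points to oxidation. Also examine reduced, untreated and peroxide-treated samples by nonreducing SDS-PAGE or mass photometry, looking for larger species that reductant removes. If reduction makes no difference, investigate electrostatic binding, aggregation and sticking to the surface.

The evidence for this masking comes from one protein, and multimers on the chip were inferred. Some MarR proteins instead release DNA when oxidized, so compare both states for yours.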